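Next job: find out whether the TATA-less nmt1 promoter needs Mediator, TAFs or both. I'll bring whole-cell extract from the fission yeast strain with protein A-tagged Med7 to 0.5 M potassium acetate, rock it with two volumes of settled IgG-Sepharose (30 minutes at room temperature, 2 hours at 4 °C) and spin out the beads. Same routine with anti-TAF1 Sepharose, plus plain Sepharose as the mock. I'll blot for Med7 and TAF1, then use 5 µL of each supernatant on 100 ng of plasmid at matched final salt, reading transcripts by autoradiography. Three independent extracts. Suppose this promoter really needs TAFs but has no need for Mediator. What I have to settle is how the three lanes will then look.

The prediction depends on what leaves with the beads. Mediator binds RNA polymerase II, so could pulling down Med7 remove enough polymerase or general factors to fake a Mediator requirement? It would have to take a large share of the active pool. Much of the polymerase is not bound to Mediator, and 0.5 M potassium acetate weakens the looser contacts with general factors, so plenty should stay in the supernatant. Some TBP will leave with TAF1 as part of TFIID, but that pushes down a lane already expected to fall. Dilution by the beads, sticking to Sepharose and the time at room temperature are shared with the mock, and final salt is matched.

With good depletion on the blots, all three extracts should therefore give the same pattern. The mock lane will show a clear transcript band. The Med7-depleted lane will show the same band at close to mock intensity. The TAF1-depleted lane will be faint or blank, with any remaining signal roughly following the TAF1 left behind.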